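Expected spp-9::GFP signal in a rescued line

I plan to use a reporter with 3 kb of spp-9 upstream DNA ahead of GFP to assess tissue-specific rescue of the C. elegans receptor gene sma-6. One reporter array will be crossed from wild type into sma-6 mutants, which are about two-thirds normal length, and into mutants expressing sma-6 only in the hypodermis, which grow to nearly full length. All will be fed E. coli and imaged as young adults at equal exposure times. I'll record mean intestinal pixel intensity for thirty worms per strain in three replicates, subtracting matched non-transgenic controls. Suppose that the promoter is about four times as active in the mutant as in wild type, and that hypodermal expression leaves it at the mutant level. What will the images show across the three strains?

Mean pixel intensity works best as a measure of expression when specimens have similar geometry, and your mutants are smaller. A thinner intestine gives less fluorescent depth, while the same amount of GFP packed into a smaller gut gives more signal per pixel. As a rough estimate, these effects could shift the mutant reading by anything from a quarter downwards to twofold upwards. That could alter the exact ratio, but it would not erase a fourfold difference. Your rescued worms are also nearly normal in size, so their comparison with wild type largely avoids the issue.

The method also assumes a low background, whereas worm gut granules autofluoresce. Your matched non-transgenic controls address this, and young adults have relatively little of it. Any remainder would have to rival the reporter signal to change the pattern.

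You should see dim intestines in wild type and clearly brighter ones, roughly fourfold, in both the mutant and the hypodermally rescued strain. The two bright strains may differ somewhat because of their size. The rescued animals will thus be nearly full length but still bright, showing that hypodermal sma-6 restores growth without restoring intestinal repression of spp-9. Set the common exposure on the brightest strain to avoid saturation.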